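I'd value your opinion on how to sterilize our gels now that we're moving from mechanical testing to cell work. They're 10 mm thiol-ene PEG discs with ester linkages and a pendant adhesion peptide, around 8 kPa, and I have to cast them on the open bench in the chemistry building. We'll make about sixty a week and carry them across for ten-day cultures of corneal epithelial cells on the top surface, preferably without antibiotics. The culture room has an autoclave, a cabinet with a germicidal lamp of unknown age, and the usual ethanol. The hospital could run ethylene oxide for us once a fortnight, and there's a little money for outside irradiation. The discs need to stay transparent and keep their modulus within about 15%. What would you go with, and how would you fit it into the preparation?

I'd use 70% ethanol followed by sterile washes. It is disinfection rather than true sterilization, since spores survive, but with clean casting it is usually enough for ten days without antibiotics, and PEG gels generally recover their size and clarity.

Pass the precursors through 0.22 µm low-binding filters, cast between autoclaved glass plates and spacers, and carry the discs over in closed sterile tubes. This keeps the spore load low. Then soak them for several days in a large excess of sterile water, changed daily where possible. Even with pure precursors, briefly rinsed gels can hinder cell attachment, probably through unbound polymer or residual solvent.

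In the cabinet, immerse them in 70% ethanol for an hour, allowing about 2 mL per disc and changing it once. Move them to a fresh sterile container, give three 30 minute washes in sterile PBS, and leave them in a fourth overnight. That suits discs about 1 mm thick, so allow longer for thicker ones. Then incubate them in antibiotic-free medium for 24 hours, one per well, to equilibrate them and reveal gross contamination. Casting on Friday and soaking until the ethanol step on Tuesday lets you seed all sixty on Thursday. Make them weekly, because the esters slowly hydrolyse in water.

On the first batch, compare modulus, diameter and transparency in PBS for about five treated and five untreated discs, before the water soak, at seeding and after ten days at 37 °C, so that ordinary hydrolysis isn't blamed on the treatment. Check cell attachment too, with and without the soak, and shorten it if your peptide gels do equally well either way. Incubate a few discs in tryptic soy broth for 14 days. Afterwards, keep two cell-free discs in medium with every batch.

If ethanol shifts the modulus or contamination persists, the best alternative is to filter the precursors and fill closed sterile moulds in the cabinet, then cure them in chemistry, if your rules and pot life allow. Outside gamma irradiation is worth testing only if you need validated sterility, as the usual 25 kGy can alter crosslinking and damage the peptide.

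I'd skip autoclaving, which accelerates ester hydrolysis, and ethylene oxide, which is unsuitable for wet gels and leaves residues. The old lamp gives too uncertain a dose to rely on.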